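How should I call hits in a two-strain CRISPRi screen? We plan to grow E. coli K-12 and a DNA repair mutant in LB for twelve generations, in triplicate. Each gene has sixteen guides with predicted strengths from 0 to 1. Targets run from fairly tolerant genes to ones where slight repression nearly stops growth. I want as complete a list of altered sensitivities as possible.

You'll be condensing many doses into a score, and for some targets only a few doses are informative. Lumping those with the rest shrinks their signal. It's like assaying every copy of a protein complex when only the few bound to a kinase have changed: you see nothing.

The usual score, area between fitness curves, suits your tolerant genes. Your most sensitive ones will bottom out in both strains with all but the weakest guides, so area can miss their becoming more sensitive.

Fit a sigmoid per gene and strain, allowing a negative midpoint and a nonzero intercept. Compute both the area and the fitted fitness difference at strength zero. Bootstrap 95% intervals, including replicate variation, and report the union of genes where either excludes zero, noting which score found each.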